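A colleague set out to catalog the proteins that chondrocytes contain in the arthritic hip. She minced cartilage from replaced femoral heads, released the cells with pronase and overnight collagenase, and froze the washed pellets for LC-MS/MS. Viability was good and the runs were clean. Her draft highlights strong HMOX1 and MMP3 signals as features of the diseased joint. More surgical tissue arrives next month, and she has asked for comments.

The draft cannot yet attribute these signals to the hip. The cells were alive throughout digestion, which can itself induce both proteins, HMOX1 by around a hundredfold. A quicker digest with a translation blocker would still permit signaling and the loss of short-lived proteins.

The essential revision is to fix next month's cartilage before releasing its cells. Place fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C and wash in PBS. Avoid histology's 4%, which may impede digestion and extraction. Follow with 0.1% pronase for 1 hour and 0.1% type I collagenase overnight, both at 37°C. The cells will still come free, and SDS lysis, S-Trap processing and data-independent acquisition should quantify about 7,000 proteins.

For several hips, she should also digest a matched half first and fix it afterward. Much lower HMOX1 and MMP3 in the halves fixed first would implicate isolation. The revised catalog should be called approximately native, since agreement with an undigested proteome is unconfirmed and the enzymes may still clip surface proteins.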